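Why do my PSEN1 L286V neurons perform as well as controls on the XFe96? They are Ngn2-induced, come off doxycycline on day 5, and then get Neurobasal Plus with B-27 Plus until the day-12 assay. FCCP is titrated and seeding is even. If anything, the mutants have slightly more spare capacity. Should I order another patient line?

Rerun your existing lines with 2% B-27 minus antioxidants from day 5, controls included, and base your main analysis on those wells. A protective medium can leave presenilin mutants level with controls or a little ahead, and a new line could be masked in just the same way.

Add a day-20 plate, too. Ngn2 by itself may need that long to show reduced capacity even in the leaner medium, so another negative at day 12 settles nothing. For a deficit that can show by day 12, co-induce miR-9/9* and miR-124. Pick a construct lacking Bcl-xL, which could also shield the cells.

Change the medium every third day. For each well, take the rate left after rotenone and antimycin away from both the FCCP and last baseline readings, then divide the former by the latter. If controls start deteriorating, shorten the antioxidant withdrawal equally for everything.

Experience varies among groups, and antioxidants are only the likely explanation. Carry a matched set in complete B-27 to see whether the supplement really decides your result.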